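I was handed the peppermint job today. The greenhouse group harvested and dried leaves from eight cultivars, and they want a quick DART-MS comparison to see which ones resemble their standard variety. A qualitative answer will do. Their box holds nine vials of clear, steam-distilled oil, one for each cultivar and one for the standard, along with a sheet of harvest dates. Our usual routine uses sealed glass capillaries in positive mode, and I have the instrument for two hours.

Do I need any special mounting? Dried leaves give trouble when the tissue itself sits in the hot gas, where it can scorch and shed into the inlet much as a powder does. If I had leaves, I would clamp a few milligrams inside a folded filter-paper cone.

But these vials contain distilled oil, and the tissue stayed in the still. A thin film on glass will just evaporate. Paper would have no solids to retain and might weaken the minor ions that distinguish the cultivars, so I will use capillaries as usual.

I will dilute every oil equally in methanol and record a solvent blank first. Then I will dip the closed end of a fresh capillary, make sure no drop is hanging from it, and pass it through the stream at our normal settings. Each oil gets three replicates, with the standard at the start and end. Between oils I will wait for the baseline to return, and I will dilute further if peaks saturate or linger. Then I can compare the background-subtracted profiles.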